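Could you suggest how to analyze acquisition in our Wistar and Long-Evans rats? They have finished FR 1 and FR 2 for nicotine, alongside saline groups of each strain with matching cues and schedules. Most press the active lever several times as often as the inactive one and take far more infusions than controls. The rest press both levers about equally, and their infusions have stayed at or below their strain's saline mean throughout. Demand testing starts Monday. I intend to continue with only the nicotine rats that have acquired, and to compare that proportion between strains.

Your plan is sound. Classifying after FR 2 causes trouble when some rats take substantial drug without preferring the active lever. Those animals may discriminate once the ratio rises, so they should continue, and dropping them can inflate a strain difference. Your rats without a preference take no more than the saline controls, so you have no such group. Go ahead as follows.

1. Confirm catheter patency. Remove any rat with a failed catheter from the analysis altogether, since its behavior cannot tell you whether nicotine was reinforcing.

2. Calculate the intake threshold separately for each strain, for every rolling three-session window from session three onward. Use the upper 95% confidence limit of the saline mean, which is mean + t × SD/√n for n controls and n − 1 degrees of freedom. This reflects what your own cues and session length produce without drug.

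3. Call a rat an acquirer if its mean infusions exceed that threshold and its active presses average at least double its inactive presses in the same window.

4. Start the acquirers on demand testing on Monday. Record the low-intake rats as non-acquirers and keep them in the denominator. They do not need to go through escalation.

5. Give each strain's proportion after FR 1 and after FR 2, with confidence intervals, and compare the strains using Fisher's exact test. The FR 2 figure is your final one.

6. List the criteria that each non-acquirer missed, so readers can see that none failed on lever preference alone. Present nicotine intake both for all rats with patent catheters and for acquirers only.

7. Put the saline rats through both criteria as well. An individual can exceed a confidence limit for its group's mean, so this shows roughly how often your rule passes an animal that received no nicotine.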